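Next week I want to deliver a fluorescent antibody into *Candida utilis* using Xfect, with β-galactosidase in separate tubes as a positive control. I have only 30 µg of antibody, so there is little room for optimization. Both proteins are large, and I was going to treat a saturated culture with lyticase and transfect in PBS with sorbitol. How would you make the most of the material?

I would drop the lyticase and change the culture and buffer. Xfect brings β-galactosidase, which is larger than your antibody, into intact *C. utilis*, and stripping the wall leaves total activity about the same. By contrast, the standard PBS procedure gives only about 40% of the total you get from early-log cells in salt-free MES. That buffer improves antibody delivery as well.

Take cells from YPD at an OD600 under 1 and bring them to 4 × 10⁷ per mL in 10 mM MES, pH 6.0, without salt. Complex 4 µg of enzyme or 5 µg of antibody with Xfect, as the kit directs, for 30 minutes at room temperature. Incubate with cells for 90 minutes at 30°C and wash in PBS.

Rehearse with the enzyme. Before lysis, clear surface cargo with 1% trypsin in PBS for 5 minutes at 37°C and wash again. For the antibody, use optical sections to distinguish a surface rim or vacuolar signal from labeling of its target.

Your stock covers six reactions. Run three with Xfect and three without, all on intact early-log cells in MES.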